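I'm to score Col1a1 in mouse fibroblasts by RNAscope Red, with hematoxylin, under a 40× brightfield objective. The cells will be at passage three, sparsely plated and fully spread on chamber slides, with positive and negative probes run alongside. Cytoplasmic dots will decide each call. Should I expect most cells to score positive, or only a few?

Degraded RNA is the obvious fear, but the positive probe will reveal that.

I'll also be judging one colour in the presence of a darker one. Where the two overlap, faint signals vanish and only strong ones get counted. In marrow, packed blue nuclei hide red dots so well that a negative call requires imaging the product's fluorescence through a TRITC filter.

That masking needs the dots to lie over or tight against nuclei, though. My cells will be broad, flat and far apart, and the dots I'm counting will sit in wide stretches of nearly colourless cytoplasm. Even a modest expresser has room to show them.

Fibroblasts generally express Col1a1, so I expect most to be positive. I'll score them in brightfield against the controls, as planned.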